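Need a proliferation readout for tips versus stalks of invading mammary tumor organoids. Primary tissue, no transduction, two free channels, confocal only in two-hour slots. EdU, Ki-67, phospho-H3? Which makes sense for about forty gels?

Use EdU plus a nuclear stain. Phospho-H3 catches too few cells per tip to use alone, while Ki-67 needs antibody penetration and can linger after cells stop cycling.

1. Pulse with 10 µM EdU for two hours, then fix in 4% PFA for 30 minutes, so imaging can wait.
2. Permeabilize in 0.5% Triton for an hour, click for an hour with fresh ascorbate and a far-red azide, wash well and add DAPI.
3. Take 20x stacks at 2 µm steps, aiming for five to ten organoids per gel over several slots.
4. Compare positive fractions in tips and stalks within organoids, using mice or patients as replicates.

In some models, cells replicate in the stalk and drift tipward in G2, so EdU can underestimate tip divisions. Check yours by pooling mitotic figures from DAPI, or phospho-H3, across gels.

Pilot two gels first, including a no-EdU control. If DAPI already has its own channel, add keratin 14 to identify basal leaders.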